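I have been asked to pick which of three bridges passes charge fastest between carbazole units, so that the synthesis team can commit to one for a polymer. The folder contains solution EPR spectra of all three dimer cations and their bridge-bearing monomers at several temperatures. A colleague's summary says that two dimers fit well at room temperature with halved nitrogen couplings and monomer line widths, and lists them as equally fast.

I cannot call that a tie yet. The monomer widths contain unresolved protons, whose contribution should shrink by up to √2 under fast hopping. An unchanged width could mean that finite-rate broadening has replaced what averaging removed. Those fits establish neither the fast limit nor negligible protons.

A nitrogen-only exchange fit will not settle it. It freezes the proton broadening and may inflate the rates. Each bridge could carry different proton couplings, so I cannot assume that the errors preserve the ranking.

I need frozen-solution proton ENDOR for each monomer and dimer, checking that each pair matches. I will simulate those spectra before accepting DFT couplings, then exchange the largest isotropic proton couplings alongside nitrogen. Next I will refit every monomer's residual width at each temperature, with protons included and exchange negligible, so that nothing is counted twice. Only then will I fix the widths and fit rates, taking a 5% rise in root-mean-square deviation as my uncertainty range.

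This reasoning has little experimental backing, so I will rank the bridges with and without protons. Near-infrared spectra should help rule out coherent delocalization.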